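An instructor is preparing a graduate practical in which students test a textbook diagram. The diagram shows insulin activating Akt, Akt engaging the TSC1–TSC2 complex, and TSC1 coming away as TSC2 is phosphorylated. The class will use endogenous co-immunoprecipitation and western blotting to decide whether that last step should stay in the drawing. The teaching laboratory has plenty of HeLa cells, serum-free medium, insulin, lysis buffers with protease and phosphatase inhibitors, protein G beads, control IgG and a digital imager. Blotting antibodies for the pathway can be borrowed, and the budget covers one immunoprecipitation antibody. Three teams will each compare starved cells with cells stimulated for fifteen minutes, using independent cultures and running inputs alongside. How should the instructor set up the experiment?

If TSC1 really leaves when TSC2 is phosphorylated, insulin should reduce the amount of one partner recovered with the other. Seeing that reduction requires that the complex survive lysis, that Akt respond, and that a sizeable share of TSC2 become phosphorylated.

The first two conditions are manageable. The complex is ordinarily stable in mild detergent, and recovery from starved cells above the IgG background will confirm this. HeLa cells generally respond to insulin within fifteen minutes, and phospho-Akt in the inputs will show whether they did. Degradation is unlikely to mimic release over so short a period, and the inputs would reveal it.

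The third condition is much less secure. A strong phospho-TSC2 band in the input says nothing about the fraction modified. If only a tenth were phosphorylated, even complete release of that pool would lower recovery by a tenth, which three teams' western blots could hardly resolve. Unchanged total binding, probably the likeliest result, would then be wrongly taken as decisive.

The same dilution could be worse still if separation is brief. Does the diagram promise that TSC1 stays away afterwards? It only places the departure during engagement by Akt, so even the phosphorylated pool might consist mostly of reassembled complexes. A fair test has to enrich for those still on the kinase.

The instructor should spend the budget on an antibody that precipitates total Akt, and have teams blot the eluates for Akt, TSC2 and TSC1. A falling TSC1/TSC2 ratio after insulin, with TSC2/Akt and the inputs steady, would favor keeping the step for that pool, although Akt might instead prefer already free TSC2. An unchanged ratio in clearly measurable bands would count against it.

That these complexes can be recovered at all is something only experiment could show, and the evidence so far is limited. They tolerate 1% Triton X-100 with 1% deoxycholate and phosphatase inhibitors, but give faint bands. A rehearsal with milligrams of lysate, imaging eluates separately from inputs, will show whether both subunits exceed the IgG background.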